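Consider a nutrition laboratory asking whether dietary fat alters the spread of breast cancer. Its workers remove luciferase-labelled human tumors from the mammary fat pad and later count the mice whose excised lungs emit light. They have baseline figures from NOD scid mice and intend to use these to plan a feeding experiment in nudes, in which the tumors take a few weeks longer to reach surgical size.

The longer wait for surgery is the warning. A slower host may develop metastases just as often, yet keep them below the camera's threshold, however many mice are used. Score and power the experiment on histology. Pilot about ten control nudes, resect at the usual volume, image every lung, and examine evenly spaced stained sections from all of them. Calculate group sizes from the histological incidence. Evidence for this effect comes from one sarcoma line and is mixed elsewhere, so check what fraction of tumor-bearing lungs glow before trusting imaging.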